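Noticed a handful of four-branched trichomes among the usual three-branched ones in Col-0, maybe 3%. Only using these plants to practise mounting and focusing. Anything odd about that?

No, that's normal for Col-0. Most rosette leaf trichomes have three branches, but a few with four or two are expected, and 3% is unremarkable. The proportion shifts a little with the leaf and growing conditions, so carry on with these plants.

The four-branched ones make good focusing practice. Start at the base and work slowly upwards, following each branch to its tip. A couple of strips of tape under the coverslip edges will stop you flattening them, and a trace of Tween 20 in the water cuts down on trapped bubbles.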